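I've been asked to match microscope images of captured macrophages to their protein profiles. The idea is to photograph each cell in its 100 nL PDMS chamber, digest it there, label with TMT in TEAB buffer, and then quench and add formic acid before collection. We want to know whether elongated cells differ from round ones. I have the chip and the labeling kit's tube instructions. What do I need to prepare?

I need Tris in place of the kit's hydroxylamine. Following hydroxylamine with formic acid inside PDMS gives darkened channels and bubbles, and if a bubble pushes a digest away, I could have a photograph with no profile to match.

Once labeling finishes, I'll deliver 20 nL of 200 mM Tris per chamber, so its amine can mop up spare TMT. Mixing may be sluggish, so it gets an hour. That swap avoids both problems even with TEAB present. I'll then bring the formic acid to 5% and carry on.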